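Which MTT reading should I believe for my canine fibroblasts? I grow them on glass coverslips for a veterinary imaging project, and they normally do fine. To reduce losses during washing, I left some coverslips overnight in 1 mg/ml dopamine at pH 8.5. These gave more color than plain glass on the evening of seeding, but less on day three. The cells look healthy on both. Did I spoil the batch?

**Best answer:** MTT color reflects cell number multiplied by activity per cell, so both readings can be right. Contact with polydopamine can improve early attachment yet slow division, letting plain glass overtake it over 24–72 hours. Expect fewer, normally active cells, even if free polydopamine is harmless. Findings differ between laboratories, so check your fibroblasts. At 6, 24, 48 and 72 hours, divide blank-corrected signal by a DNA-based cell count. Matching ratios with lower counts and less EdU labeling indicate slower proliferation. Weaker color alone does not show toxicity.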